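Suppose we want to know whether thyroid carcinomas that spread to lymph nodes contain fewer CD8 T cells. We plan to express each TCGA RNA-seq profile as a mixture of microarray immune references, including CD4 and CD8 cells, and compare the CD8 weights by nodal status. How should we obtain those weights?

The natural first move is one nonnegative least squares fit with trimmed references. In this cancer, that yields anticorrelated CD4 and CD8 weights, so an apparent CD8 deficit could be misassigned signal.

Assume that expression adds across cells. After subtracting other cell types, gene g has expression y(g) = aA(g) + bB(g) + e(g), where A and B are the subset references. The fit minimizes Σe(g)².

Moving a small weight d from B to A changes that sum by

-2dΣe(g)[A(g) - B(g)] + d²Σ[A(g) - B(g)]².

Similar references make the second term small. One enormous residual can dominate the first, raising one weight at the other's expense. We assume, as is likely but unproven, that genes extreme only in tumors supply those residuals. Reference trimming would miss them.

This motivates trimming by tumor expression. While the weights have Pearson's r ≤ -0.3, remove each tumor's highest remaining signature gene from all tumors and references, and refit.

Neither this argument nor the selected final r establishes better accuracy. Report the removals and both correlations, confirm that subset markers remain, and require agreement with subset staining before comparing nodal groups.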